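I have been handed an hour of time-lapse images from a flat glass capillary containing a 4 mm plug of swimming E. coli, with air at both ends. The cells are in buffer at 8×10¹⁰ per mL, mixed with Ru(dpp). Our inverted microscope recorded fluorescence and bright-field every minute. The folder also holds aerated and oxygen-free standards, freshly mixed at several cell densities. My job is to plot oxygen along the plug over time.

A pixel's brightness depends both on quenching by oxygen and on whatever lies between the dye and the objective. Where oxygen runs out, these cells stop swimming and sink, forming a scattering carpet on the very wall I look through. Since dim means oxygenated, converting everything would put oxygen where there is none.

My density standards will not reliably fix that, because they have no carpet. Transmitted light averages over depth, so it may not help either. The actual bias is unquantified, but with a dye 7.5 times brighter without oxygen, losing half the light would make zero read as about 15% of saturation.

First I need the penetration length, L = √(D·c_sat/(k·n)), from diffusivity, saturation concentration, uptake per cell and density. With uptake near 4×10⁴ molecules per cell per second, it is about 300 µm. The middle is 2 mm from air, so I expect a depleted zone.

The step that matters most is outlining that dense zone in bright-field, independently of the dye. I must do so in every frame, since it can appear within minutes and later erode. I will confirm at high magnification that its cells have stopped, while those near the ends still swim. Then I will mask it as inferred anoxic. Frames without such a zone can be converted whole.

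In the swimming regions, I will subtract background and average by distance from each meniscus, flagging the crowded band there because it may scatter too. With F = I/I_air and F₀ the anoxic standard's value, c/c_sat = (F₀/F − 1)/(F₀ − 1). If the standards depart from that relation, I will use an empirical curve. Any totals will cover only these regions.

Finally, each region should start out about L wide and approach zero oxygen at the mask. I will not pin the ends to saturation, since transfer from air may be slow. Measuring the middle directly would take something like lifetime imaging.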